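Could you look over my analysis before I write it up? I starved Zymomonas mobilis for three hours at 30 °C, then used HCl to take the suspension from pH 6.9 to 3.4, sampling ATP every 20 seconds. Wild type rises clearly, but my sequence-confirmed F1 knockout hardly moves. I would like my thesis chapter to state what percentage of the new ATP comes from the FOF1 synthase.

Subtracting the knockout is customary, but it may also have lost substrate-level ATP production, which would exaggerate your percentage. A metabolically competent FO knockout can still show a rise after acid.

Repeat with wild type and both knockouts, splitting each starved culture into acid, mock and 5 mM glucose portions. Correct each ATP change per biomass for its mock. Reject as background any knockout responding weakly to glucose. Subtract a passing knockout's acid response from wild type's for a provisional estimate, leaving its residual rise unassigned. Should neither pass, omit the percentage.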